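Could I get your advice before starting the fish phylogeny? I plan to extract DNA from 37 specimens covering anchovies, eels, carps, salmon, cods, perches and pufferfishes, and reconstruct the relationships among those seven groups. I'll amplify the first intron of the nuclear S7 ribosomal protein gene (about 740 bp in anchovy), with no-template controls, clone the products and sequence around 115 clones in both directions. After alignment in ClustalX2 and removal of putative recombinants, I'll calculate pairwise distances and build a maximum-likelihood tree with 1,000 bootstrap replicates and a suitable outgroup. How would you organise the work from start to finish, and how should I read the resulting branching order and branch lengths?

The bench steps can each alter the sequences slightly. Ethanol storage preserves DNA well, whereas formalin would fragment and damage it. Polymerase introduces errors and can join related templates, ultraviolet gel excision damages products, and cloning preserves each faulty molecule as an apparent allele. Reading both strands does not correct those faults, but they should affect roughly a base or a few per clone, which is negligible beside differences between orders. Duplicated genes in salmon and carps matter more, because about three clones per fish could miss a copy.

The decisive step is alignment. ClustalX2 will align whatever it receives, whether or not the positions share ancestry. These lineages mostly separated roughly 100 to 250 million years ago or more. At a rough neutral rate of a few substitutions per site per billion years, the deeper comparisons approach or exceed one change per site, while insertions and deletions will have replaced much of the intron. Saturation is therefore likely to dominate. A substitution model cannot repair incorrectly matched positions, and bootstrapping can give strong support to alignment artefacts. An outgroup will be harder still to align.

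As planned, the tree will probably cluster close relatives, but its branching order among the seven groups and its deep branch lengths should not be read as history. The work should instead begin with choosing several conserved nuclear coding genes, such as RAG1 and other established single-copy exons, and a non-teleost outgroup such as gar or bowfin. Extract and amplify with controls, clone where copies are mixed, confirm orthology, align by codon, check third positions for saturation, and run partitioned maximum likelihood. Eels should branch first, with anchovies and carps together, followed by salmon, then cods as sister to perches plus pufferfishes. Branch lengths will represent substitutions per site, not time. Keep the S7 intron for comparisons among close relatives.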